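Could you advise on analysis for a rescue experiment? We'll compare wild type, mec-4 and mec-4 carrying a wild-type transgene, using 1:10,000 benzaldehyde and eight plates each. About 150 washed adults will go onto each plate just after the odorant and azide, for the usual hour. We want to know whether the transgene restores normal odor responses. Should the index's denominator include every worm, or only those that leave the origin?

Both denominators assume that a window designed for wild type is fair to every strain. When a subject needs longer to begin, a standard window records the wait as lost function. The channel polycystin-2, for instance, looks dead in frog oocytes at the usual three days, yet gives currents after a week.

Washing makes mec-4 worms clump for about a quarter of your hour, while the odorant spreads and evaporates. This probably lowers their index, and a transgene that merely prevented clumping could seem to change smell. Excluding the origin won't help, since late leavers still meet an older gradient, however long you run the assay.

The correction therefore belongs at the bench. Give all three strains 15 minutes on plates without odorant or azide, and see that they have scattered. Then add odorant and solvent, followed 5 minutes later by azide. After more than 2 hours at 18–22°C, count paralyzed worms in equal areas around the spots. Divide odor minus control by the sum of those two counts, and report the fraction trapped alongside it.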